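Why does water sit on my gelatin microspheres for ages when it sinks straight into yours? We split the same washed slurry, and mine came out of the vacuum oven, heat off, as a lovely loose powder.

With the same slurry, drying is the likely difference. High vacuum, even without heat, can leave uncrosslinked gelatin beads slow to wet, though the surface change responsible is uncertain. A fine, loose powder also traps air under the drop, and your oven could have added a film of pump oil or silicone.

For today, rest the beads in their measured water for an hour at room temperature before mixing, as they should behave normally once hydrated. Dampening them with a little ethanol should also get water in. Next time, skip the vacuum and air-dry a thin layer in the hood to constant weight, allowing 24 hours at 25 °C and about 25% relative humidity. A drop should then sink in within about a second.

To check your current powder, rinse a pinch with hexane and dry it in the hood, and leave another overnight in a humid box. Compare water drops on both against untreated powder. If humidity helps, condition the powder before use, allowing for the added water when weighing. If hexane helps, rinse the batch, clean the oven and fit a pump trap.

If none of this works, swell the beads in cold water and freeze-dry them to open pores, then recheck wetting.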